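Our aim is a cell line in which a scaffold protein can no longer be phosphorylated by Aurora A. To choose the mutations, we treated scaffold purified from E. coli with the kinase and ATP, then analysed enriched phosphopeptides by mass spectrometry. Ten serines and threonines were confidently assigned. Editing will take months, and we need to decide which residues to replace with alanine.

A mutation is informative here only if Aurora A modifies that residue, so work back to how residues enter your list. Each peak contains phosphate added by Aurora A plus any background from the host, contaminating kinases or carryover. Either can produce a confident assignment. Mutating all ten could therefore mean several needless substitutions, each able to disturb the protein.

Omitting Aurora A leaves the background alone. Prepare scaffold plus ATP with and without kinase, using one batch and identical digestion, enrichment and measurement. Use at least three of each, because background is intermittent: a site seen half the time escapes one control with probability 1/2, but three independent controls with probability 1/8.

Extract peak areas from every run and normalise to a spiked standard. Shortlist only residues whose increase with kinase is reproducible and larger than replicate scatter. Background varies among laboratories, so let these controls establish yours.

Before editing, compare radiolabel incorporation into wild-type and mutant protein, including substrate-only and kinase-only reactions. Remaining incorporation may reveal missed targets. Phosphorylation in cells needs its own evidence.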